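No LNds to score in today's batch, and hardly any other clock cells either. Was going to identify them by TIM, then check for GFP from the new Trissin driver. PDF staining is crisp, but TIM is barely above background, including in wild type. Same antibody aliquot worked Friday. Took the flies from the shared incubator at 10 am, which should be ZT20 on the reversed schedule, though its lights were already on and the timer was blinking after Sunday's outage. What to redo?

Redo the collection with re-entrained flies. The outage most likely reset the timer, and light degrades TIM within about an hour, so these flies were either light exposed or no longer at ZT20. Crisp PDF, weak TIM in wild type and Friday's good result all fit that.

1. Reset the clock and program for lights off at 2 am and on at 2 pm, check it with a light logger, and warn the other users.
2. Give the flies at least three full cycles, preferably five since their phase is unknown. Siblings from an unaffected incubator could be used sooner, at their own ZT20.
3. Collect at ZT20 under dim red light and fix in the dark before dissecting, keeping the same antibody aliquot and protocol.
4. Include wild type at ZT20 and around ZT8. Strong staining only at ZT20 would confirm that things are working. If both are blank with the lighting verified, try fresh secondary and fixative, then another TIM aliquot, or switch to anti-PER at about ZT23.

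Today's brains are still useful for the overall Trissin GFP pattern and any overlap with PDF, but they can't tell you whether the driver labels LNds. A backup battery for the timer should prevent a repeat.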